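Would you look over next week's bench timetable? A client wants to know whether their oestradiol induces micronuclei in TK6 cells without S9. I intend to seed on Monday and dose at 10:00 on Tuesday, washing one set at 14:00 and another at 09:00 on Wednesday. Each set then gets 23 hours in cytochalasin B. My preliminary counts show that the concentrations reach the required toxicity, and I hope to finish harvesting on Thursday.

Book Friday too. Add a third set, with its own controls, that stays in oestradiol for 48 hours. Wash it at 10:00 on Thursday, add cytochalasin B at 4.5 µg/mL, and harvest at 09:00 on Friday, keeping densities below one million cells/mL throughout. Oestradiol slows cycling, and your current sets could both read falsely negative despite reaching the toxicity target. Hours spent recovering cannot stand in for hours of contact. Withhold any negative verdict until Friday's slides are scored, and tell the client that this departure from standard timing rests on limited evidence.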